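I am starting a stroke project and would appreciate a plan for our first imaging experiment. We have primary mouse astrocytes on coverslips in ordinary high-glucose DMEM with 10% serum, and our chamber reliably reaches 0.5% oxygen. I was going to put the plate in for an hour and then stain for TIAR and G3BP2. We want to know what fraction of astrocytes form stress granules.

That first count could badly underestimate what your astrocytes can do, because DMEM often includes 1 mM sodium pyruvate, a potential suppressor of hypoxic granules. Read your bottle's formulation. If pyruvate is listed, rinse and substitute the version without it, keeping glutamine and serum, roughly sixty minutes before hypoxia. Retain some coverslips in the original medium, and supplement some switched ones with 1 mM pyruvate. Test all three at both oxygen levels. This matters because the effect is known from sparse glioblastoma evidence and needs confirming in astrocytes.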